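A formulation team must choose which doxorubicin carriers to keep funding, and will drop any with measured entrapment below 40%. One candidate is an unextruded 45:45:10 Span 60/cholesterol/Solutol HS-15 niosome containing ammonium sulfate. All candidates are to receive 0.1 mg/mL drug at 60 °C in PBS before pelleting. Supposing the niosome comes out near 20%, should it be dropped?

These niosomes entrap less doxorubicin hot than at room temperature, probably because heat dissipates their gradient.

**Why would 20% mislead?** It reflects unsuitable conditions. An unheated hour in pH 9 Tris gives over half, about double the unheated PBS value.

**Would passing prove gradient-driven loading?** No. Roughly a third appears entrapped in Tris without a gradient, possibly bound or precipitated, so that claim requires no-gradient and vesicle-free controls.

**What should the team decide?** It should keep the candidate and score it after room-temperature loading in Tris.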